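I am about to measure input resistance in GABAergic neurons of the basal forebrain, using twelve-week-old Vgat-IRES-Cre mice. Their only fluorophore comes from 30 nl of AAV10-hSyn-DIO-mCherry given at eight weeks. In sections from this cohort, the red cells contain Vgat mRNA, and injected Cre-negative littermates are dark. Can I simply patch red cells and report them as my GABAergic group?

Your label was introduced in adulthood, so it reflects only Cre activity since injection. Trouble arises with Vgat reporter crosses, which preserve developmental expression and can mark most cholinergic neurons here. ChAT crosses, by contrast, are usually about as specific as virus, though either needs ChAT staining.

You have no inherited reporter, your 30 nl injection has had its four weeks, and your histology supplies the local check that matters because labs' results vary. Go ahead and patch red cells away from the track, and report them as GABAergic.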